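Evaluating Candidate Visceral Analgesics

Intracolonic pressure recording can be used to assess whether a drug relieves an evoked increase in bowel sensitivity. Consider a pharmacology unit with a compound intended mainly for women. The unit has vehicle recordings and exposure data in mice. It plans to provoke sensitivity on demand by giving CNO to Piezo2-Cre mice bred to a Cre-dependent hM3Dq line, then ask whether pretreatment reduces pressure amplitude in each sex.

The challenge must be survivable and must produce a response before any drug can be judged against it. This cross fails the first requirement in females. Standard CNO doses are fatal to them, while greatly reduced or intrathecal doses still compromise breathing. Such harm could also be wrongly blamed on the compound.

The receptor should therefore be limited to the colon's sensory supply from the beginning. Mice carrying Piezo2-Cre alone receive retrograde AAV-hSyn-DIO-hM3Dq-mCherry in the colonic muscle. Two months later, pressure is measured before and within one to two hours after intraperitoneal CNO at 2 mg/kg, with respiratory monitoring. Histology should show labeled T13–L2 and L6 ganglia and unlabeled L4 ganglia.

The second requirement is checked without the analgesic, using males as positive controls. Females may show no increase despite good expression, although the evidence is too sparse to exclude a modest one. In that event, a flat trace after pretreatment does not demonstrate analgesia. The unit should choose another model of female hypersensitivity rather than escalate CNO.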